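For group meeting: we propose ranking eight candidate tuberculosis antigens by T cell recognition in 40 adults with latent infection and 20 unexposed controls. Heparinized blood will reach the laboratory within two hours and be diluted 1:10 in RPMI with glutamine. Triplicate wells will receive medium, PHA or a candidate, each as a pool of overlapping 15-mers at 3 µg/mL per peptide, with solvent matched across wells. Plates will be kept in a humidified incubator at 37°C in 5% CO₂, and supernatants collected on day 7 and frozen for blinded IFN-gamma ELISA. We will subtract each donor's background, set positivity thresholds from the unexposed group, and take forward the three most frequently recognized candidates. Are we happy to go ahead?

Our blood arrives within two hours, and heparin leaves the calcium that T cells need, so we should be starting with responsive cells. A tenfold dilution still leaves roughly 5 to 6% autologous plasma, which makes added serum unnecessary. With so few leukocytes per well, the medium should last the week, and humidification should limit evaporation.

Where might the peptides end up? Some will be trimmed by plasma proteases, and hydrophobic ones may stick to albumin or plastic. Will enough remain to keep stimulating cells for a week, and would any control tell us if it did not? PHA would work regardless, so a vanished peptide would look like an unrecognized antigen. That much is only a suspicion. The size of the problem had to be measured experimentally and cannot be calculated: pools that work overnight can give little or no IFN-gamma after seven days in whole blood, while the corresponding proteins still stimulate. Degradation is the likely but unproven cause. The evidence is thin and laboratories disagree, so we should check it here.

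We should not go ahead as written. First we should test a known antigen, such as CFP-10, as peptides and as low-endotoxin protein, overnight and at day 7, in a few infected and unexposed donors. If peptide responses appear overnight but disappear from the week-long readout, we will rank all eight pools by overnight ELISpot. We keep day 7 only if those responses hold up.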